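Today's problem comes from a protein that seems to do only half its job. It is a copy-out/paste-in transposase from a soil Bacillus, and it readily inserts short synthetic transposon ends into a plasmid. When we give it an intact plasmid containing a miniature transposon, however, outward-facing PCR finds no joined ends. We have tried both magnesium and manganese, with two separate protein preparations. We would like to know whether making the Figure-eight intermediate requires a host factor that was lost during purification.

A missing factor is possible, but there is a cheaper explanation to test. Every one of those attempts used supercoiled donor. The DNA shape that speeds insertion can suppress end joining by the very same protein, so we must choose topology separately for each step.

Split the donor into equal portions. Digest one at a single backbone site, well clear of the transposon and its flanks, before the transposase goes in. That is your main reaction. The other stays supercoiled until you stop it, and you digest it then only to make amplification fair. Use submicromolar protein, sample over time, and carry along single-end linear and enzyme-free controls.

Look for a product spanning both primer-to-tip distances plus a short spacer, and sequence a few dozen clones to confirm that the spacer came from a flank. If the linear donor yields real junctions, no host factor is essential in that tube.

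This behavior is known from very limited evidence. Adding relaxed circles and using quantitative PCR will show whether relaxation or free ends matter.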